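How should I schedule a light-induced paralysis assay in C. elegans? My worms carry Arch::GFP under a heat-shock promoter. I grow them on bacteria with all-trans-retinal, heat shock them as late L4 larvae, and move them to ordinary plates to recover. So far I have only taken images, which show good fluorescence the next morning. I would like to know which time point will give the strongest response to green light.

With that transfer, expect essentially no paralysis at any time point. Free retinal seems to run short within about 6 hours of withdrawal, while induced Arch needs about 12 hours to become fully effective. The supply is gone before most of the protein can use it. Your images cannot reveal this, because GFP glows with or without retinal.

Seed the recovery plates with bacteria containing 500 µM retinal. Heat shock at 37°C for 30 minutes, keep the worms on those plates at 20°C in the dark, and test 12–24 hours later with 550 nm light at 11–16 mW/mm². Most should stop moving.

If you need ordinary plates, transfer at 24 hours, since Arch that has bound retinal keeps working for at least another day. Worms that you induced yesterday can be rescued by feeding them retinal for 3 hours.

The evidence for these times is limited, and depletion is inferred from behavior. Check by running your original schedule beside worms that always receive retinal and worms that never do. It should resemble the latter.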